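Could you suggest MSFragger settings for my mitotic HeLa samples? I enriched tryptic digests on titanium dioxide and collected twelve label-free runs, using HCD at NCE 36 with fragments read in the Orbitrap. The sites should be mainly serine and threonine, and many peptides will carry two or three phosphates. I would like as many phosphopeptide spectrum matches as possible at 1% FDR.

Take phosphate out of the variable modifications entirely. Use labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, delta mass localization and a −18.01056 fragment remainder. Your collision energy strips most phosphates, so one summed offset identifies even a triply phosphorylated sequence. Keeping variable phosphate alongside seems safer, but only breaks even around NCE 25. Dropping it should bring about 15% more matches in label-free runs like yours, or a few percent with TMT. Assign sites afterward with PTMProphet in lability mode.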